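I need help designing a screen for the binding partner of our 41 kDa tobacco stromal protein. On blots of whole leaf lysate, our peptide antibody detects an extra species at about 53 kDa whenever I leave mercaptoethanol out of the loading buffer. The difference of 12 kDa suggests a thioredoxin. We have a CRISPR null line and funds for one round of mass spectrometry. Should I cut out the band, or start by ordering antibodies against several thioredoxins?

Hold both purchases until you know that the band contains your protein. It sits where the Rubisco large subunit (RbcL) runs, and RbcL can give stronger nonspecific signal in unreduced samples. The arithmetic offers little reassurance, since almost any 35–45 kDa protein plus a thioredoxin lands nearby. A gel slice would be dominated by Rubisco under either explanation.

Start with your null line. Load equal amounts of null and wild-type lysate, each with and without mercaptoethanol. Stain the membrane for total protein, probe it and superimpose the images to see whether the band follows the outline of RbcL. The decisive lane is the unreduced null, because a clean reduced null says nothing about this background. The effect has been documented only narrowly, so let that lane show how your antibody behaves.

If the band persists there, it is off-target and gives no basis for a partner screen. If it disappears despite comparable RbcL loading, confirm it after acid extraction and alkylation. Then immunoprecipitate your protein for mass spectrometry, processing the null alongside it.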